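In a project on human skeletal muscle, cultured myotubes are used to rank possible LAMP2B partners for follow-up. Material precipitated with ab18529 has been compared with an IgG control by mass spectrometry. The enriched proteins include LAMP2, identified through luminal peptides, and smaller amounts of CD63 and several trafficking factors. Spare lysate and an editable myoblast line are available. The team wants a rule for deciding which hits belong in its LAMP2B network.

Luminal peptides are common to all three LAMP2 isoforms, so the identity of the bait rests entirely on ab18529. That antibody can also precipitate substantial LAMP2A, which associates with CD63 and Alix.

Consider how a hit reaches the eluate. If A and B are the captured amounts of the two isoforms, and a and b are the partner carried per unit of each, its signal is approximately:

P = aA + bB + background.

Subtracting IgG removes only the last term. A hit can thus be reproducibly enriched even when b is zero. The task is to detect A and then eliminate it.

1. Prepare lysate in 0.5% NP-40. Precipitate equal shares with ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG, washing with 0.15% NP-40.
2. Immunoblot each eluate for both isoforms, CD63, Alix and the hit. Finding LAMP2A in the ab18529 eluate means that aA cannot be ignored.
3. Calculate P/A for both isoform pulldowns from unsaturated, background-corrected bands on the same blots. Ab18528 gives roughly a, while ab18529 gives a + bB/A. Similar values suggest that LAMP2A suffices. Treat this as a hint, since antibodies binding the tail may displace partners.
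4. Set A to zero by targeting exon 9A. This step matters most. Differentiate the edited cells, verify LAMP2B and the hit in the input, and precipitate again. A lost signal indicates dependence on LAMP2A.
5. Set B to zero with a LAMP2B knockout. Admit hits that remain in step 4 and disappear here. If ab18529 still recovers LAMP2A from these cells, it truly cross-reacts, since association between the two isoforms is no longer possible.

While editing is under way, analyze an ab18528 pulldown by mass spectrometry in parallel with ab18529. Shortlist hits favoring ab18529 and leave shared ones unassigned.

This scheme is logical but unvalidated. The cross-reaction is known only qualitatively from one human line, so step 2 must establish its extent in myotubes with the lot in use.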